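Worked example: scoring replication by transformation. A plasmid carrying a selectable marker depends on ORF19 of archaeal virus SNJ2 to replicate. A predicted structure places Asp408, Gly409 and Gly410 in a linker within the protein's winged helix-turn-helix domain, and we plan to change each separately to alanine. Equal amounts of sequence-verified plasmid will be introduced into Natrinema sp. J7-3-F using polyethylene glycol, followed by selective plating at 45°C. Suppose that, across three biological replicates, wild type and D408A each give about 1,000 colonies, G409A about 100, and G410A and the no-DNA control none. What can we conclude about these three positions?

A transformed cell forms a colony on selective medium only if it passes the marker to its descendants over many generations. A plasmid that enters but cannot replicate is diluted out. Because this plasmid relies on ORF19, colony number reports whether each version of the protein works well enough to establish and maintain it.

Colony number also depends on DNA uptake, and polyethylene glycol transformation can vary between tubes. Could that produce this pattern? The plasmids are the same size, differ at only one codon and are supplied in equal amounts, so there is no reason for the mutations to affect entry. Ordinary variation might give a two- or threefold difference, but is very unlikely to give a tenfold drop or a complete loss in all three replicates. The empty no-DNA plates show that background growth is negligible, so the differences can be assigned to the substitutions.

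D408A transforms as well as wild type. The aspartate side chain at position 408 is therefore dispensable for replication as measured here.

G409A gives about 10% of the wild-type yield. Gly409 is important, but the alanine variant retains enough function to support some colonies. This does not mean that it replicates DNA at a tenth of the normal rate, since the count measures successful establishment.

G410A gives no colonies against about 1,000 for wild type, placing it at roughly 0.1% or less. Gly410 is required for detectable replication, in that even an added methyl group is not tolerated.

Glycine fits tight spaces and adopts backbone angles unfavourable to other residues, so these results suit a linker that needs a particular turn or flexibility, whether for folding or for DNA binding. The counts do not choose between those mechanisms, but they give a clear order of sensitivity: Gly410 is critical, Gly409 contributes substantially, and Asp408 tolerates alanine.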